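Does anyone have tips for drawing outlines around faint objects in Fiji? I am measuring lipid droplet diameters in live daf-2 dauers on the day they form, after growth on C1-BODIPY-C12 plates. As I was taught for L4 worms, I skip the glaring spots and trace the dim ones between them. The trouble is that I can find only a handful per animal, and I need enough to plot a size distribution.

You are probably skipping the droplets. Although the glaring spots in L4s are usually gut granules, those in newly formed daf-2 dauers are mainly fat droplets, so better outlining will not help. To verify this, put glo-4 into your daf-2 background to eliminate gut granules, then compare both strains as day 0 dauers, labelled and imaged identically. Should the bright spots remain, include them in your distribution. Should they vanish, treat them as likely granules and get your diameters from fixed BODIPY staining.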